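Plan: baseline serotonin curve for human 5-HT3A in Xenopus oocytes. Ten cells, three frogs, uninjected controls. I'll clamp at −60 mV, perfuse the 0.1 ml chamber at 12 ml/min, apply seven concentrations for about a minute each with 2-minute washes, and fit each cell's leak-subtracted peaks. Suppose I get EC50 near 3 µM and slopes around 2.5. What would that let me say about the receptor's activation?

The straightforward reading is that serotonin activates the receptor at low micromolar concentrations, with positive cooperativity. An EC50 of 3 µM and a slope of 2.5 put the 10–90% response range at roughly 1.2–7 µM, which is ordinary for homomeric 5-HT3A. The chamber volume turns over in about half a second, and the uninjected cells check for endogenous responses.

Rundown could distort this if later peaks shrank substantially. The receptor will desensitise during a minute of high serotonin, but recovery typically takes tens of seconds, so two minutes of fast washing should restore most of the response. Each series lasts only about 20 minutes. In an ascending series, the strongly desensitising doses also come last, after most of the rising limb has been measured. As a rough estimate, even a 20% loss confined to the top responses would lower EC50 by only about 15% and steepen the fit somewhat. It would not turn a slope of 1 into 2.5 or move potency out of the low micromolar range.

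The straightforward reading stands. I can report half-maximal activation near 3 µM at −60 mV, with the mean and spread of the ten individual fits, and say that efficient opening involves several serotonin molecules, consistent with about three or more of the five sites contributing. The slope is not an exact count of occupied sites, and the EC50 reflects both binding and gating. This is a sound baseline for later comparisons.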